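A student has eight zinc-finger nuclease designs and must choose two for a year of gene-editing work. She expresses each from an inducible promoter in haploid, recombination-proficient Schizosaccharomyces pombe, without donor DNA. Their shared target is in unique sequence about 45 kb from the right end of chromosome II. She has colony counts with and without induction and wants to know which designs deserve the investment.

**1. Most people would first pick the two designs that kill best. Why might that fail?**

If everything beyond the target is dispensable, the cell can discard it. Degradation then runs inward, potentially about 20 kb, to a repeat that recombines with a copy at another chromosome end. Nearly every cell can heal, with no target left to recut, so an excellent design can look inactive.

**2. How can she tell whether this applies?**

Few loci have been examined, so she must check hers. She should look for essential genes toward the telomere and, finding none, search inward to the first essential gene for repeats shared with chromosome ends. She should then measure early cutting by quantitative PCR across the target, normalized to an uncut locus. Efficient cutting with normal plating disqualifies survival.

**3. What should decide her choice?**

She should move the target to lys1, between essential genes, and confirm killing with active and inactive controls. She then divides induced by uninduced colony counts, normalizes to a no-site strain, and takes the two lowest values.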